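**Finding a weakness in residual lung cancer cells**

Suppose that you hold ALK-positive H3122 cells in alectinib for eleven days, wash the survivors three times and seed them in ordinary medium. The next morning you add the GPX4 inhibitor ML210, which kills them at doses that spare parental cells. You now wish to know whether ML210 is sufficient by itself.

ALK can remain off a day after alectinib is removed, so this plate may amount to a combination treatment. Blot phospho-ALK and total ALK in sister wells at dosing and readout, against untreated parental and on-drug controls. Phospho-ERK cannot answer the question, since bypass signalling can restore it. Recovery timing is poorly defined, so sample over about two weeks. Once ALK phosphorylation returns, test ML210 with and without alectinib and confirm that tolerance remains. Killing by ML210 alone then supports sufficiency. If sensitivity and tolerance have both gone, the matter stays open.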